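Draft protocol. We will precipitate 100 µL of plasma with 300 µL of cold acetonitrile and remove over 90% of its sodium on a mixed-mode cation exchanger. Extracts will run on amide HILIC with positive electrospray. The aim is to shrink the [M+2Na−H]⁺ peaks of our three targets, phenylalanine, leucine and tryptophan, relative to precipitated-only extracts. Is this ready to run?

Comments. The plan removes a substance that both contributes to a signal and hinders its detection. Such a removal can backfire when the hindrance is the stronger influence. In plasma, desalting can enlarge the adducts of polar amino acids eluting after sodium, probably because it relieves heavy suppression while leaving enough sodium to bind them.

Your list contains none of those compounds. These three are among the earliest and least polar amino acids on this column, and their adduct areas do fall with desalting. The ordinary expectation holds, so go ahead.

1. Pass the supernatant through a conditioned 30 mg cartridge, keeping the flow-through.
2. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide.
3. Combine the fractions, dry them and redissolve in 100 µL of 90% acetonitrile.
4. Compare adduct areas with the matched extracts, expecting decreases.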